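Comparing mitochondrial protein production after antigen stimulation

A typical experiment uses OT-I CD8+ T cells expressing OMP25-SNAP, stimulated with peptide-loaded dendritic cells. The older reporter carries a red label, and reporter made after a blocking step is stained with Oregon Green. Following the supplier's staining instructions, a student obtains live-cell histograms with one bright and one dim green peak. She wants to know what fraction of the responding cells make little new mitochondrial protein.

Counting the dim peak as low producers would misclassify cells that made the protein and then cleared it. Nearly all activated CD8+ cells stain initially. Standard instructions then call for a warm rest to release free dye, during which mitophagy delivers labeled protein to lysosomes. Signal falls within an hour, and a separate dim peak is evident by about two hours. Because cells differ in clearance, uniform timing cannot remove the error.

Repeat the staining, wash two or three times at 4°C, and acquire directly from ice. Use this reading to judge synthesis, provided it clearly exceeds tag-negative and freshly blocked controls. If background is excessive, add washes or lower the dye concentration.

To identify the dim cells, incubate spare aliquots at 37°C with vehicle or 20 nM bafilomycin A, sampling after 30, 60 and 120 minutes. For each division and old-label subset, subtract the matching tag-negative median and divide by the corrected starting value. A peak that develops only with warming and diminishes with bafilomycin reflects clearance, although this test cannot distinguish acid quenching from protein destruction.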